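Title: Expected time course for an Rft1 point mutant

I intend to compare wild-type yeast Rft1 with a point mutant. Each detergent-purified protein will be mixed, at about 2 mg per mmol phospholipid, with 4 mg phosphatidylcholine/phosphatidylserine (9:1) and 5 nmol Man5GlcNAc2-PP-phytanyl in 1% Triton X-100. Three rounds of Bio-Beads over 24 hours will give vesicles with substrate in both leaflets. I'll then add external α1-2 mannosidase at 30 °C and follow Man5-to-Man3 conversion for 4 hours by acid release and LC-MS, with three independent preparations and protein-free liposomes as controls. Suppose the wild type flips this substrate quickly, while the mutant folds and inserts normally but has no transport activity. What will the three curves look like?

Mannosidase reaches only the outer leaflet, so protein-free and mutant vesicles should level off near 50% conversion, while wild-type vesicles go further as inner substrate flips out.

Residual Triton could blur this by making vesicles leaky or promoting flipping. However, three Bio-Bead rounds over 24 hours should leave very little, and the large, charged headgroup makes unassisted crossing negligible over four hours.

The expected pattern therefore holds. All three curves rise together initially, then the mutant and protein-free curves flatten together near 50%. The wild type continues to roughly 80 to 95%, falling short of completion to the extent that some vesicles lack active Rft1.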